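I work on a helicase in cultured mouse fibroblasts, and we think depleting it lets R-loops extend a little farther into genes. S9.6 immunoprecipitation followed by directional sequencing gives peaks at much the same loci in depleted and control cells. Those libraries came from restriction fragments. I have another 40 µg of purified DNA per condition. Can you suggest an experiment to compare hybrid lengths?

A hybrid can lengthen within a restriction fragment without changing the peak's width, so your choice of enzyme matters most. Mung bean nuclease degrades the displaced DNA and cuts the flanking junctions, yet most hybrid remains recoverable. S1 should not be treated as interchangeable. Its tendency to misplace edges and weaken enrichment at real peaks would compromise a length comparison.

1. Begin with 5 U of mung bean nuclease in 100 µl, held overnight at 37 °C. This dose was set for plant DNA, so try amounts on either side and keep the one that tightens edges while retaining your known peaks.
2. Digest equal DNA amounts from both conditions identically, with replicates and RNase H-pretreated controls, which should lose the signal.
3. Clean up with phenol-chloroform, sonicate to around 250 bp, pull down with S9.6 and build single-stranded DNA libraries.
4. Compare the positions where read starts concentrate on each strand.

These positions describe the cell population. Resolution near one base is only lightly supported, so verify a synthetic junction before trusting very small shifts.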